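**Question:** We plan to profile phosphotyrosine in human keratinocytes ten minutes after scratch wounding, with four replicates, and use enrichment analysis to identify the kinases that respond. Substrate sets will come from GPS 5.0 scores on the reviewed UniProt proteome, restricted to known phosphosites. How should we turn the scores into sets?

**Best answer:** You will be trimming each list by its own scores, although your question depends on how the lists differ. When several models favour the same items, trimming discards what is particular to each and leaves what they share.

That may be why GPS 5.0 tyrosine kinase sets overlap more as the false-positive rate tightens from 15% to 4%, linking even distant relatives. Their top scores may gather on well-studied sites, though this is unproven. At the strict setting, one wound-activated kinase could make several others look active.

So choose the cutoff by measurement, starting from 15%. Build sets at 15%, 9% and 4%, and count the kinases whose Jaccard index (intersection over union) with any other is about 0.5 or more. Check for study bias by asking whether sites listed in more databases receive more kinases at 4%. Take the cutoff with the least overlap and acceptable site coverage, and report kinases that still overlap strongly as a group.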